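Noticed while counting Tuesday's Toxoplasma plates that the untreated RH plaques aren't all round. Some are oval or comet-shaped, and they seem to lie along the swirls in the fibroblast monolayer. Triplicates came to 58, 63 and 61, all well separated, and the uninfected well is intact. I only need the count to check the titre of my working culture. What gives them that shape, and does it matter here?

The shape almost certainly comes from the monolayer, and it doesn't matter for your titre. Confluent fibroblasts are long cells lying in parallel swirls. Each infected cell that lyses leaves an elongated gap, and the released tachyzoites invade its aligned neighbours, so plaques tend to stretch along the grain.

Comet tails can also form when movement of the medium carries free parasites away from a plaque. Those tend to point the same way or radiate across the well regardless of the cells beneath, often with small satellites. Yours follow the swirls, are well separated and give tight triplicates, so count each as one plaque.

Your mean is about 61 plaques per well. Divide that by the inoculum volume in mL and multiply by the dilution factor to get plaque-forming units per mL. Dividing by the number of parasites added gives plaquing efficiency, which is handy for comparing harvests.

There's no need to repeat it. Just keep leaving the plates undisturbed until staining, and if you ever compare plaque sizes, measure area rather than diameter.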